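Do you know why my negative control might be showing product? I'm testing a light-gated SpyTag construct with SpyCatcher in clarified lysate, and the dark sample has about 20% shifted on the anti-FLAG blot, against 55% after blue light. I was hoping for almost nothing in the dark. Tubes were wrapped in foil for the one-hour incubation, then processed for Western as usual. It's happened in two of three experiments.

My first suspect is reaction after the foil comes off. Room light can activate the construct while SpyCatcher is still active, and variable handling time would explain seeing it in only two of three runs. Add preheated SDS sample buffer under dim red light, heat immediately at 95 °C for five minutes, and run the gel straight away. For a firmer stop, first add about 100 µM free SpyTag peptide, in large excess over SpyCatcher.

The other likely causes are:

- The construct was activated before mixing. Do lysis and clarification under red light, and rest the lysate in darkness for 15 to 30 minutes before adding SpyCatcher.
- The cage leaks in the dark, and irreversible coupling accumulates product. Shorten the incubation or lower the SpyCatcher concentration.
- Proteolysis or missing chromophore leaves some tag permanently exposed. Use fresh, cold lysate with protease inhibitors and, for a LOV domain, try adding FMN.
- The boiled samples were stored. Boiling unfolds the cage, and some SpyCatcher may recover and react with the exposed tag. Check whether those two runs waited longer before loading.

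To separate these, run a dark time course at 0, 5, 20 and 60 minutes with the strict stop, staggered to finish together, plus a duplicate 60-minute tube processed as usual, including any storage. Product only in the duplicate implicates processing, a steady rise means leak, and an early jump that plateaus suggests an already exposed fraction. Include a lane without SpyCatcher to exclude an unrelated band.

If leak persists, try a slower SpyCatcher variant or a tighter dark-state mutant.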